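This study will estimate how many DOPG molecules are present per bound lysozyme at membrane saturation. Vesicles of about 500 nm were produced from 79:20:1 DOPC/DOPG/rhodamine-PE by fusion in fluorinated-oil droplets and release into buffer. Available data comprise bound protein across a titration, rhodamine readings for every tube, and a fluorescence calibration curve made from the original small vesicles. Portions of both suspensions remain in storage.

DOPG will be quantified directly. Fusion and release retain rhodamine-PE and DOPC only about a third as well as DOPG, so the fluorescence curve would understate DOPG per protein about threefold.

After sizing to check for unfused vesicles below 200 nm, both stored suspensions will undergo LC-MS with internal standards and a DOPG calibration series. The reported ratio will be measured moles of total DOPG divided by moles of lysozyme bound at saturation. The measured membrane composition will accompany it, since a nominal 20% DOPG may exceed 40%.

To obtain the ratio at a true 20%, each lipid's product-to-input signal ratio will be normalized to that of DOPG, giving rᵢ. Target fractions tᵢ will then be converted to input fractions by (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). An input near 8% DOPG is anticipated. Because retention is known for only one formulation and this adjustment is unverified, inputs of 5%, 8% and 11% will be prepared. The titration will be repeated on whichever product assays closest to the target.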